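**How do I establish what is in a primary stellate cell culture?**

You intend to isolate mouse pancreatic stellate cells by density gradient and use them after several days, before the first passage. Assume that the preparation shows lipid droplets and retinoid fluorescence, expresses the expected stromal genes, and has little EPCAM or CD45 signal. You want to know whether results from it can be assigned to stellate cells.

**Problem.** Mouse gradient preparations contain mesothelial cells even though the method passes these checks. This is established for modified Apte preparations from young female C57BL/6J mice, unpassaged at about day 5. With other mice, timings or methods, purity is unknown until measured, and the working assumption should be a mixture.

**Why it goes unnoticed.** The mesothelial covering of the pancreas generally carries neither EPCAM nor CD45. Like fibroblasts, it expresses Fabp4, Pdpn and Pdgfra RNA. Lipid and retinoid readings cannot exclude it unless they are paired with a mesothelial marker.

**Measurement.** The essential step is to stain for mesothelium itself on the day you use the cells. That timing works whether the cells co-purify by density or grow out from a small carry-over.

1. Plate the isolate at 5.0 × 10^5 cells per 35 mm dish in DMEM/F12 containing 10% FCS and 1% antibiotics. Grow an aliquot on chamber slides.
2. Feed on days 2 and 4, and use the cells on day 5 without passaging.
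3. That day, treat the slides with 4% paraformaldehyde for 15 minutes and 0.4% Triton X-100 for 5 minutes.
4. Add GPM6A and SCA1 antibodies overnight at 4°C, followed by secondaries for 2 hours at room temperature. Include a mesothelial positive control so that failed staining is not mistaken for purity.
5. Divide the GPM6A-positive count by all nuclei for the mesothelial fraction. Do the same with SCA1 for the fibroblast fraction.
6. In single-cell RNA data, identify mesothelium by Msln and Upk1b, and fibroblasts by Sca1 and Dpt.

**Remedy.** Select against mesothelium by sorting. Hold fresh isolates on ice for 5 minutes, add anti-SCA1-PE and anti-F4/80-PECy5, and gate on retinoid-positive (indo-1 violet channel), F4/80-negative, SCA1-positive events. Sorting may activate the cells, so sort the controls too.

Report unsorted cultures with their measured fractions, and use SCA1-selected cells for results you intend to assign to stellate cells.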